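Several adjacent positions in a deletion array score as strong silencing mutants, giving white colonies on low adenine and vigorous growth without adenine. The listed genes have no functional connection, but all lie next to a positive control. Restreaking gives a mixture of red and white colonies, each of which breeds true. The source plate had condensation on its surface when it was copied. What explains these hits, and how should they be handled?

These are almost certainly cross-contamination from the positive control, spread by condensation during copying. Clustering and true-breeding red and white colonies fit a mixture of two strains, whereas unstable silencing would keep switching or sectoring.

Test two or three colonies of each colour per position by PCR for the control's mutation and the listed deletion. Expect the whites to be the control and the reds to be the intended strain. A shared drug marker won't distinguish them.

Exclude these scores, then retest from the untouched master or verified single colonies. Keep a hit only if the correct deletion gives the phenotype without the control's mutation, ideally after a fresh cross.

Discard copies of the wet plate, dry plates before pinning and leave empty positions around controls.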